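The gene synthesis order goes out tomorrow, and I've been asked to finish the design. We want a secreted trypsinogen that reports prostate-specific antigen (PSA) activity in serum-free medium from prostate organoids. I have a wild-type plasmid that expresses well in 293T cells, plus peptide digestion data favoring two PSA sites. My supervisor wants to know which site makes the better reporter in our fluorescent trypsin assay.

Where should each site go? Substituting it for the native propeptide looks tidy, but I'd risk poorer expression and losing something like three quarters of the activity after activation. Both sites could then look useless because of how I had built them.

I'll leave the acidic propeptide whole, following the signal peptide, and insert each site immediately before mature trypsin. One correctly placed PSA cut will free the proper N-terminus and shed everything ahead of it. The purification tag goes on the far end.

This design rests on limited experience, so I'll also order propeptide-free partners to measure the benefit in our hands. Milligrams recovered and activity per milligram get separate columns. If both fall in the partners, I'll suspect the scaffold.

To choose between sites, I'll use the propeptide-bearing pair, find their plateaus with untreated controls alongside, and compare their ratios of treated to untreated Vmax. A blot and N-terminal sequencing will check the cut. Finally, I'll screen the organoid medium for other activators, since enterokinase would rule this design out.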